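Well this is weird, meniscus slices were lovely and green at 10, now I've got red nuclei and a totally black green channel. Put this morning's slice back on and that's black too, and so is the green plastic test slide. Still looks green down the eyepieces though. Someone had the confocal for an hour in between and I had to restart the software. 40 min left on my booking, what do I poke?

The restart has probably left the 488 nm laser off or reset the green detection path. A black test slide clears your staining, and the eyepieces use a separate lamp. Keep the plastic slide on and scan live while you check.

1. Open this morning's image and use Reuse or Apply Settings.
2. Check that the 488 laser is on and enabled at a few percent, since reloading settings may not power it up. If it's an argon laser, check its key and standby switch now, because warming up takes several minutes.
3. Look from the side for blue light on the slide while scanning, or use the transmitted detector with only 488 enabled. No light means the laser or its shutter, while light means detection.
4. If there is light, check that the green detector is active, with normal gain, a window of about 500 to 550 nm, a 488-compatible dichroic and a 1 Airy unit pinhole. Clear any overload warning and make sure the channel is displayed.

If it's still black after ten minutes, call the facility manager and ask the last user what they changed. Meanwhile, take both channels on a widefield camera if one is available. Keep the slices in medium in the dark, and hold off staining any more until green is back.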